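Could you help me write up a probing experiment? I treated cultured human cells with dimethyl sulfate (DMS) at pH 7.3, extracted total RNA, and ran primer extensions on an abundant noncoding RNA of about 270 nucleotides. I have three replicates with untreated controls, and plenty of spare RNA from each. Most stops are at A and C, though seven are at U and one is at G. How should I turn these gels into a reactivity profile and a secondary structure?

Keep those U bands, because they may mark pseudouridine, which sequences as U but seems to react more readily with DMS. Routine masking would hide that clue, and calling the bands unusual structure would overstate your evidence. Findings differ among labs, so test the idea on your own RNA.

1. Before masking, record every U and G stop that reproducibly exceeds the untreated lane. Give these their own color in the profile.
2. Derive folding restraints from A and C. Mark G and U as missing in that file only.
3. Compare the seven uridines with known modification sites.
4. Incubate about 30 micrograms of total RNA that never saw DMS with the carbodiimide CMCT at 0.17 M, in denaturing urea-bicine-EDTA buffer near pH 9, for 10 minutes at 37 °C.
5. Precipitate, then incubate for four hours at 37 °C in 50 mM sodium carbonate with 2 mM EDTA, pH 10.4. Adducts leave G and U but remain on pseudouridine N3.
6. Map stops beside a sample processed without CMCT. Widespread G and U bands suggest incomplete reversal. Leave positions with strong natural stops unassigned.
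7. Compare the assays. A site positive in both is probably an accessible pseudouridine, and one positive only with CMCT is probably a pseudouridine shielded in cells. One positive only with DMS may be ordinary uridine in an unusual environment.
8. For further support, probe an unmodified transcript beside identically refolded cellular RNA. Bands confined to the cellular sample favor modification. You need both, because refolding leaves pseudouridines in place.

If you cannot run CMCT, report the seven sites as possible pseudouridines and name local environment as the alternative. Do not conclude that a silent U is paired or unmodified.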